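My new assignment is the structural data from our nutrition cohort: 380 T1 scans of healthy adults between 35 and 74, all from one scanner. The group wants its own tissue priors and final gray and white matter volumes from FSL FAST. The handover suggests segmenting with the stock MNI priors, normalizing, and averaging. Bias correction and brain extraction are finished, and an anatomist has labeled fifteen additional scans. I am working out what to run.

A tissue map arises when FAST fits intensity classes to a scan, refining its estimates from a starting guess. Where gray and white intensities overlap, the answer can depend on that guess. If I start every scan from MNI priors, I risk nudging them all the same way, probably toward excess white matter. Averaging would remove the scatter and leave the nudge in my new priors. So my first pass must use no priors, even for initialization.

I will begin with four ten-year bands, since five-year bands offer little extra. I will segment each prepared brain in native space, save the partial volume maps, and look for repeated faults, especially lesions labeled gray.

Each band then needs a template. I will bring its scans to a common gray matter intensity, align them rigidly to MNI to keep their size, and average. Nonlinear registration and reaveraging follow, from coarse to fine, until the root mean square change between templates plateaus. Sending each person's partial volume maps through their final transform and averaging tissue by tissue gives me the priors.

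For the second pass, I will register each band's priors to its members and rerun FAST with `-A` for the maps, `-a` for the transform, and `-P`. That last flag keeps the priors in the final classification, and without it I cannot count on any benefit from age matching.

The fifteen labeled scans stay outside the templates. For gray and white matter separately, I will compute signed volume error and Dice, 2|A∩B|/(|A|+|B|), with A automatic and B manual, alongside prior-free and MNI-seeded baselines. I expect gray matter to improve over the prior-free run, while white matter may not. There is no correction factor to borrow, and support at older ages is mostly indirect, so my own check has to establish the gain.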